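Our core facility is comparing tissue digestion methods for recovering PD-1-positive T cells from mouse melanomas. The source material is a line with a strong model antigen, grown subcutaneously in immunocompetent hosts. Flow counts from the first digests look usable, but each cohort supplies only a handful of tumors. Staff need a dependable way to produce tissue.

1. Administer depleting anti-CD8 once at inoculation, 200 µg intraperitoneally. Every host can then bear a tumor, while larger inocula alone still risk CD8 rejection.
2. Allow about three weeks, so that CD8 cells can repopulate, enter tumors in quantity and show exhaustion markers.
3. Check a first batch against isotype controls, because melanoma may behave differently.
4. Require undepleted treated controls and CD103 staining for immunotherapy projects. Suppressing the implantation response even briefly can undermine cures by radiation with anti-CTLA4, although a start three weeks after depletion is unstudied.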